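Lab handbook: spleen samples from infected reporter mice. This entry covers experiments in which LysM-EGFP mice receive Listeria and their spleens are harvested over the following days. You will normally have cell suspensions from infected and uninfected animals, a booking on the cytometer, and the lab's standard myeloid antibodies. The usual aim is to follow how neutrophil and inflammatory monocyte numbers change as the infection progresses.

1. Keep acquisition settings identical, so that brightness is comparable.
2. Identify CD11b-positive neutrophils as Ly6G-positive and Ly6C-intermediate, and monocytes as Ly6G-negative and Ly6C-high. Healthy EGFP gates mislabel cells because established infection brings both types to similar brightness.
3. Overlay their EGFP histograms, expecting extensive overlap after infection. Confirm that uninfected peaks separate, since this helps exclude a technical fault.
4. Repeat at each harvest, because the timing is poorly documented.
5. Wherever peaks overlap substantially, call cells identified only by EGFP myelomonocytic, since brightness cannot support a narrower name.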